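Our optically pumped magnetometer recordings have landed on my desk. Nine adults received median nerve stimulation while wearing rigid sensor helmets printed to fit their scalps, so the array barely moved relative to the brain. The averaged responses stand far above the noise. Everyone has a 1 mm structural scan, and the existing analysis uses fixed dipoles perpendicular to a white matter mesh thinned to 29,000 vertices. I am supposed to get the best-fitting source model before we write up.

These sensors measure the same currents as cryogenic MEG, and the cortical geometry is unchanged. Going back to dense-mesh normals, or averaging them across patches, would rotate my dipoles about 10°. Against a detection limit near 15°, I should not expect better evidence. I would also still be assuming that columns leave the white matter perpendicularly.

Link vectors between the white and pial surfaces drop that assumption and move the directions about 25°. That is where my time should go. Simply using both surfaces is not enough, since variational vector fields favor nearly normal directions and help less reliably.

First I need reconstructions with exactly paired vertices. I will thin the white mesh by deleting vertices, select the surviving indices from the pial mesh, and give both the same faces. Thinning each independently would scramble the partners.

Next I will leave each source at its white coordinate w, assign it the direction (p − w)/‖p − w‖, where p is the pial partner, and regenerate the lead fields. Before any inversion, I will align sign conventions and average atan2(‖a × b‖, a · b) over vertices for each pair of candidate directions a and b. Means below the detection limit suggest little to gain.

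That limit rests on sparse evidence from conventional MEG, and sensors nearer the scalp might resolve smaller angles. I will simulate patches with our array and noise level, rotate the assumed directions about 7° at a time, and find where free energy drops 3 below the generating model.

Finally, I will fit identical real data under each candidate and subtract the existing model's free energy. I will count gains above 3 and losses below −3 separately, run random-effects family inference across participants, and inspect the peaks, which could move around a centimetre. The write-up can claim better fit if I find it, but cannot claim measured column orientations.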